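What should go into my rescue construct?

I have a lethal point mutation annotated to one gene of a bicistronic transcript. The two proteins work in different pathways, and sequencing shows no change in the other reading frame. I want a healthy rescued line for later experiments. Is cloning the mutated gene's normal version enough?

Proteins made from one message share its fate, so a mutation in either reading frame can deplete both. Replacing just the annotated gene may therefore produce animals that live but remain impaired.

Clone both coding sequences intact, as they naturally sit. On replicate blots, divide the partner's signal by a loading control and express that relative to wild type, for mutants and rescued animals alike. Also confirm normal performance in your intended assay. Not every allele need behave this way, but drop the partner only once measurements show that yours spares it.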